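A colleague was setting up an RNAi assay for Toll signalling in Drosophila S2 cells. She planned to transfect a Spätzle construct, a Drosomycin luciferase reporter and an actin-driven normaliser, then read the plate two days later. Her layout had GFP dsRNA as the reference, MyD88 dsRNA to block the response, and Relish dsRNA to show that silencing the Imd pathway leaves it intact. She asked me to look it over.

Replace Relish with Imd or Kenny as the specificity control. In S2 cells, Spätzle needs both Relish and Dorsal to induce this reporter, although PGRP-LC, Imd, Tab2 and Kenny are dispensable. Relish dsRNA should therefore remove most induction, making a sound assay look faulty. Judge pathway membership upstream: MyD88 knockdown should block the response, while Imd or Kenny knockdown should spare it. Results differ between labs, so first run these knockdowns, including Relish and Dorsal, in your own stock beside induced and uninduced GFP wells.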